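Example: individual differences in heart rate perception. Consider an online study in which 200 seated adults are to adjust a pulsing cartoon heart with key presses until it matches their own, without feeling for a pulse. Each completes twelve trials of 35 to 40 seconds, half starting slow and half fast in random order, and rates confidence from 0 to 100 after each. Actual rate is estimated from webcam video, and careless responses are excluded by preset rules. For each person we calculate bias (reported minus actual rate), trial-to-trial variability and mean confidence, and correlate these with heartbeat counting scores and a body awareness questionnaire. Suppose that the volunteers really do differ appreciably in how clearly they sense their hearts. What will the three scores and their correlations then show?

The scores compare a reported rate with an actual one, but a report can be produced without sensing anything. A person who feels no heartbeat can set the cartoon to a believed resting rate. Because seated heart rate changes little over twelve trials, a good guess looks like good perception, and a firmly held wrong guess gives low variability and high confidence. For this to be negligible, sensation would have to outweigh belief in most volunteers. Resting heartbeats are faint for many people, and beliefs can be wrong by tens of beats per minute, so that is unlikely. Clear sensing should reduce error, but small error does not establish clear sensing.

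The comparison measures do not cancel this problem. Heartbeat counting draws on the same beliefs and also depends on actual rate. Someone who assumes 60 beats per minute while running at 80 will score poorly on both tasks, and someone who assumes 60 while running at 62 will score well, with neither feeling a beat. Actual rates vary between people by roughly 10 beats per minute or more, enough to generate a substantial correlation. Likewise, confidence and questionnaire ratings share a general tendency to rate oneself highly.

Balanced starting speeds largely cancel directional anchoring in the mean, but they add to variability, since anyone who stops adjusting early finishes low after slow starts and high after fast ones.

The three scores will probably show stable individual differences without cleanly ranking sensory clarity. Bias will largely reflect belief relative to actual rate, variability will reflect rhythm memory and adjustment habits, and confidence will reflect rating style. Bias will probably correlate with counting, and confidence with the questionnaire, while links between performance and self-report will be weak. That pattern could arise with no cardiac sensation at all. Isolating sensation requires measuring beliefs, modelling starting speed, adding a tone-matching control, and testing whether reports follow unannounced changes in each person's heart rate.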